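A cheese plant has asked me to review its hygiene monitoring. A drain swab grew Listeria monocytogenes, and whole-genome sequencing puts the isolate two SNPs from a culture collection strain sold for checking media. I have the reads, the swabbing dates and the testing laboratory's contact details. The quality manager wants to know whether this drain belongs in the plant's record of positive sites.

Core-genome distance measures relatedness, and it cannot show where a bacterium was last growing. Descendants of the Salmonella control ATCC 14028 circulate outside laboratories while still matching stocks exactly. I therefore shouldn't write off this drain on two SNPs. However, that evidence concerns one lineage, and I don't know whether this Listeria behaves similarly.

To check, I'll pull its closest public relatives, review their sources, dates and places, and contact the submitters. Recovery by independent laboratories that never use the strain would support real circulation.

Then I need the swab's history. Did any laboratory handling it keep this strain, and was it open on the bench at the same time? Does the plant have its own laboratory?

I'll assemble the reads, discard contaminating and control sequences, and look for engineered markers, which indicate laboratory origin, or newly gained natural plasmids and prophages, which would hint at time outside. Finding neither leaves the question open.

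A second laboratory should test new swabs. Until then, I'll record the drain as provisionally positive, origin undetermined.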